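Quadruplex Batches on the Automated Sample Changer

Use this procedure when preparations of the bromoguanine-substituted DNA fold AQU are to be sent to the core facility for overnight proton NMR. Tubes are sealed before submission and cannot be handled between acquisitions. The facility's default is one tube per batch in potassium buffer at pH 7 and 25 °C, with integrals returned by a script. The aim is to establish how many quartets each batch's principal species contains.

Submit a set of tubes spanning pH 7 to 4, all drawn from one folded stock. AQU's cytosine-capped quartet gives no imino signal from about pH 6.5 to 8, so the default tube reads three quartets when four are present.

1. Prepare the stock at pH 5.8 in 20 mM potassium phosphate and 30 mM KCl. Heat it to 90 °C, then bring it to 0 °C within minutes. Expect roughly four-fifths AQU, whereas slow cooling near neutrality yields only about a third.

2. Adjust the folded stock to pH 7 and fill the first tube. Acidify the remainder progressively, withdrawing portions at pH 6, 5, 4.5 and 4. The low end matters most, since the signal is still broadened near pH 6.

3. Mark every tube "Do not heat." Annealing portions separately would give them different conformer mixtures.

4. Request identical 1D acquisitions at 25 °C. Do not substitute a cold neutral run, because the loops keep moving even at −10 °C.

5. Overlay the aromatic regions to verify that the same fold is present in the same proportion. H8 lines that merely shift or sharpen are acceptable. Set aside any tube with a new set of lines, as it may have refolded.

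6. Have the script report A, the principal conformer's whole Hoogsteen imino area with other species excluded, and a, the area of one of its protons in the same tube. This ratio cancels dilution. Disable peak counting, because the four recovered iminos overlap.

7. Establish that the added area belongs to a quartet, since loop and tail iminos can also emerge in acid. H1–H8 NOEs assigned with residue-specific nitrogen-15 and carbon-13 labels will do this.

8. Select the retained tube with the fullest quartet imino intensity, calculate A/(4a), and enter that number and the tube's pH in the batch record.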